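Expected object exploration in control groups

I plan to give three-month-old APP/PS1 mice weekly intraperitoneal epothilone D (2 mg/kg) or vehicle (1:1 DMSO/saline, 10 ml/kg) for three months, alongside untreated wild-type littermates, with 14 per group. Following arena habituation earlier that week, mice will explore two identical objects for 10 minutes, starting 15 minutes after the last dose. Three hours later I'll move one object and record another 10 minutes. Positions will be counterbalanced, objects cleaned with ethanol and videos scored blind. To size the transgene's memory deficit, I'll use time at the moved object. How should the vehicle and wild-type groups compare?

On genotype alone, I'd expect six-month-old wild types to favour the moved object and APP/PS1 mice to show a weaker preference. But only the transgenics are injected, so I need to consider what the vehicle does.

Half of 10 ml/kg is 5 ml/kg of DMSO, or about 5.5 g/kg. That is a substantial fraction of a lethal intraperitoneal dose, delivered as a strongly hyperosmotic irritant. DMSO reaches the brain quickly, and at this dose I expect reduced movement and abdominal discomfort. Fifteen minutes later, just when the mice should be learning the positions, they are likely to be hunched or inactive. A mouse that barely samples the objects will look amnesic three hours later even if it has recovered. Expressing the result as a preference ratio can't restore learning that never happened.

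Three months of injections also give these mice a different handling history, though I expect that to matter less than the acute dose. Ethanol cleaning is shared by all groups and shouldn't matter once the objects dry.

So I expect the vehicle group to explore markedly less, especially during training, and to score near 50% at the moved object, against roughly 60 to 70% for wild types. That gap can't size the transgene's deficit, because it includes the DMSO effect. I'd give wild types the same vehicle schedule, test several days after the last dose and reduce the DMSO as far as solubility allows. I'd also confirm comparable distance travelled and training exploration before reading any difference as memory.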